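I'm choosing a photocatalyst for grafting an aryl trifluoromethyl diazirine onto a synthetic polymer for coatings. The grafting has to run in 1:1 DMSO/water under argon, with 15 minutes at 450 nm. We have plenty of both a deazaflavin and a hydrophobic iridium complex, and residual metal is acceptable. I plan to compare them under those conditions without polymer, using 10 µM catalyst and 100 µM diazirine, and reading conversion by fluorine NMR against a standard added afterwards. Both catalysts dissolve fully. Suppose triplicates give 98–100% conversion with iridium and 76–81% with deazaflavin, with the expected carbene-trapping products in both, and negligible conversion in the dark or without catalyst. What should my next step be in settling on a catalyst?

Both catalysts are plentiful and residual metal is acceptable, so the choice rests on performance within 15 minutes at 450 nm. The comparison already uses the required solvent, atmosphere and exposure, and the gap of about twenty percentage points is much larger than the spread among triplicates.

At mixing, a hydrophobic iridium complex might precipitate from aqueous DMSO, but both catalysts dissolve fully. Diazirine could evaporate during argon purging or stick to the vessel, and a standard added afterwards would count that loss as conversion. Those losses would also affect the dark and catalyst-free samples, however, and these show negligible change. The same controls exclude appreciable thermal reaction and direct photolysis.

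Once activated, the diazirine could become its diazo isomer, so disappearance alone would overstate carbene production. That isomer has a distinct fluorine signal, though, and the products observed with both catalysts are the expected carbene adducts. Nothing suggests that iridium's lead comes from a different pathway. Further reaction while awaiting NMR is also unlikely to explain it, since conversion needs light.

In the real mixture, the carbene will divide among polymer, water and DMSO. Solvent will probably capture much of it, so complete conversion does not imply complete grafting. That competition should apply to both catalysts, since they generate the same carbene. The iridium complex might associate with the polymer, but this could well help by producing carbene near the chains. No stated feature of the polymer points to selective quenching, and deazaflavin's main advantage, being metal-free, has no value here.

I would choose the iridium complex and move straight to grafting the actual polymer under these conditions, confirming attached fluorine on the first batch after washing out small molecules. Further catalyst comparison is unnecessary. I am confident that iridium is the better activator here and reasonably confident that the advantage will carry over, although the grafting yield remains to be measured.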